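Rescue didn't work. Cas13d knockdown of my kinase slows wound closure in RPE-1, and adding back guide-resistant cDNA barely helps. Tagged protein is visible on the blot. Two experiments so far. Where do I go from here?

My best bet is that the slow closure isn't entirely due to losing the kinase. Cas13d can cause off-target knockdown or collateral RNA cleavage, and cDNA rescues neither. First, though, check that the rescue had a fair chance, because a band doesn't tell you how many cells express it.

- Stain for the tag. Wound closure needs most cells rescued, so if expression is patchy, use lentivirus and select or sort.
- Try two more independent guides. If comparable knockdown leaves closure normal, your original guide is suspect. Also test it in kinase knockout cells, where any further slowing is off-target.
- Check cell counts and an unrelated fluorescent reporter. A drop in both suggests collateral activity, which is likelier if the kinase mRNA is abundant. Lowering Cas13d expression may not be enough, so try hfCas13d if you're using CasRx or DjCas13d. It isn't cleaner in every system, so repeat the reporter check.
- Compare rescue and endogenous protein with a kinase antibody. Too much can impair migration, and the tag or isoform may be wrong. Try untagged cDNA near endogenous levels.

I'd do the staining now, then run non-targeting and targeting guides, each with empty vector, wild-type and kinase-dead cDNA, in three independent experiments. Start at equal confluence and image every two hours, using low serum to limit proliferation.

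If it stays ambiguous, switch to CRISPRi or siRNA. Reproducing and rescuing the defect there would make a convincing case for the kinase.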